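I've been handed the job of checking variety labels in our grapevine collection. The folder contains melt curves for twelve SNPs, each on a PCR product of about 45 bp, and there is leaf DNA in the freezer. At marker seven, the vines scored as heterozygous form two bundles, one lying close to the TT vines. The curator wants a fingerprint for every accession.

I'd expect one genotype to give one shape, so I can't simply pool those bundles. Perhaps some vines mismatch a primer on one chromosome. That allele would lag, leaving a curve that leans toward the perfectly matched T. Even a 5' mismatch could do it, although evidence there is slim.

I'll rerun them first. If the split holds, I'll sequence around 500 bp with flanking primers, taking one vine from each bundle and one TT. The short product is useless for this because the primers overwrite their sites. If either site varies anywhere, I'll replace marker seven.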